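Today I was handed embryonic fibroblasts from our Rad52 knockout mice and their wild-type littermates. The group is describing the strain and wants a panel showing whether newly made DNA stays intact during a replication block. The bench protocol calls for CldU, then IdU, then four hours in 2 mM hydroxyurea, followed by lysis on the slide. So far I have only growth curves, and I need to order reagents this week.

What would a full-length tract tell me? It would only show that at least one labelled strand survived. Without RAD52, MRE11 might remove one strand of a reversed arm and leave its partner to stain, and I would wrongly report protection. I therefore need S1 nuclease to digest the survivor.

After the block, I will permeabilise the attached cells for 5–10 minutes in sucrose buffer containing 0.5% Triton X-100 and wash them into zinc-containing S1 buffer at pH 4.6. Paired dishes will get 20 U/mL S1 or buffer for 30 minutes at 37°C before I wash, scrape and spread. Both genotypes also need unstalled dishes and dishes with 50 µM mirin to inhibit MRE11.

I am looking for knockout IdU tracts, in two-colour fibres, that fall below wild type only after digestion and recover with mirin. Gaps are cut too, so I will confirm nascent-strand exposure by native staining after a 20-minute IdU pulse. Neutral comets will tell me whether four hours precedes breakage.

The fibre evidence is narrow and rests on an inhibitor, so my knockouts may behave differently.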